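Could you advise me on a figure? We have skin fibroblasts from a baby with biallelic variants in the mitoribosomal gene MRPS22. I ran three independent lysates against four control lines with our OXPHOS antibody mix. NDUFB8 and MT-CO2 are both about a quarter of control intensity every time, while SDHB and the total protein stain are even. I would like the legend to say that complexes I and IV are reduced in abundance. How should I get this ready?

Most people would quantify the bands and report both decreases, and that is the right course here.

The reading that needs caution in mitoribosomal disease is a normal MT-CO2 band. That protein can persist while complex IV is deficient, so calling the complex spared takes further subunits, such as COX4, and an enzyme assay. Your MT-CO2 is clearly and repeatedly low. The blot has already detected the loss, and you need no extra marker to believe it.

Choose exposures in which the control bands are unsaturated. Subtract background, divide each band by the total protein in its lane, and express that value relative to the control mean on the same membrane. Plot all three patient preparations beside the individual controls, so readers can see that they lie below the control range. Include SDHB, because complex II has no subunits made by mitoribosomes and should be preserved.

Your legend can then read, "Patient fibroblasts show reduced abundance of complexes I and IV, as assessed by NDUFB8 and MT-CO2."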